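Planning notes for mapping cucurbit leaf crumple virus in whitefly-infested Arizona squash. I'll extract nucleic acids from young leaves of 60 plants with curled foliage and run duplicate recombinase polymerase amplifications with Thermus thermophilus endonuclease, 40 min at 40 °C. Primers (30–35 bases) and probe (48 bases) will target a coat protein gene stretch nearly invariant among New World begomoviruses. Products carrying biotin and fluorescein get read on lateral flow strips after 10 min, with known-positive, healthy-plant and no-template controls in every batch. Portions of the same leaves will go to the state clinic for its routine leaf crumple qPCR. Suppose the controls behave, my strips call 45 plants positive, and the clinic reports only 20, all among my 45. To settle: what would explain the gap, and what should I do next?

Let's work backwards from 25 extra positives with well-behaved controls. We have shown that the assay detects leaf crumple and ignores healthy squash, but no control contains a different virus.

Could amplification at 40 °C admit one? Unrelated cucurbit viruses are poor candidates, since most have RNA genomes and lack the target. But we chose a sequence nearly invariant among New World begomoviruses. Squash leaf curl virus belongs to that group, is established in Arizona, shares the whitefly vector and curls squash leaves. It should amplify and support probe cleavage just as leaf crumple does, so more stringent conditions would not help.

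We could also blame carryover or primer-probe artefacts, but 25 such results with consistently clean negatives are unlikely. Greater sensitivity than qPCR would require over half the infections to fall below the clinic's limit, which is hard to believe in young, symptomatic leaves. Finding all 20 clinic positives among ours fits a broad assay enclosing a specific one.

So we most likely have 20 plants with leaf crumple, possibly including mixed infections, and about 25 with another begomovirus, chiefly squash leaf curl virus or a close relative. We should test the discordant extracts with squash leaf curl-specific PCR and sequence a variable region from several, since our conserved amplicon may not distinguish species. Meanwhile, we map only the 20 as confirmed and label the others presumptive begomovirus positives. For a specific strip test, we redesign against a divergent region and include squash leaf curl virus as an exclusion control.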